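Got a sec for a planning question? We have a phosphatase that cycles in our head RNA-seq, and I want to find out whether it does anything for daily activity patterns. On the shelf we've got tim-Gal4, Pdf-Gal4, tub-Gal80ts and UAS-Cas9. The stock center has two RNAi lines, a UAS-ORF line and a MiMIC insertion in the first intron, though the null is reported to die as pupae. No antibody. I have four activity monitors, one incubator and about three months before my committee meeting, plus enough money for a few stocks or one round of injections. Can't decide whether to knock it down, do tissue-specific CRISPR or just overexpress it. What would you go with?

I'd knock it down with tim-Gal4, using both RNAi lines. That tests whether clock cells need the gene, will probably avoid the pupal lethality, and leaves time for a repeat. Making a guide line could consume most of your three months, and an overexpressed phosphatase can hit substrates it normally never sees.

1. Order both RNAi lines and their matching background controls now, and expand your drivers while you wait. Check that the hairpins target different regions. If they're long hairpins, UAS-Dicer2 usually helps.
2. Cross at 25°C around week three or four. Test both knockdowns, driver/+ and each RNAi/+, with 24 males apiece, which fills 120 of your 128 channels. Mix genotypes across monitors.
3. Record males aged three to five days for four days in 12:12 and seven to ten in constant darkness. Score morning and evening anticipation, day and night activity, period and rhythm strength.
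4. Check knockdown by qPCR on heads collected at the transcript's peak. Expression outside tim cells can hide a good knockdown, so a small drop is inconclusive.
5. Repeat with fresh crosses by about week eight, then use the last run for Pdf-Gal4. Trust a phenotype when both hairpins differ from both of their controls.

If the knockdown is lethal or you suspect a developmental effect, add tub-Gal80ts, rear at 18°C and shift adults and controls to 29°C. Start building that stock early, and find somewhere else to rear flies, since your incubator will be dark for long stretches.

CRISPR is the better choice if a guide stock already exists, or as the follow-up if the hairpins disagree or knock down poorly. Otherwise, save the injection money until you've seen the first run. The ORF line is a cheap extra for asking whether high expression disrupts period or rhythm strength. To credit it with a change in day/night activity, you'd also need to show that it differs from matched UAS-lacZ and UAS-luciferase crosses, since even unrelated proteins can shift that balance with tim-Gal4. The MiMIC can wait, though if its intron lies between coding exons, it could later give you a tagged protein in place of an antibody.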